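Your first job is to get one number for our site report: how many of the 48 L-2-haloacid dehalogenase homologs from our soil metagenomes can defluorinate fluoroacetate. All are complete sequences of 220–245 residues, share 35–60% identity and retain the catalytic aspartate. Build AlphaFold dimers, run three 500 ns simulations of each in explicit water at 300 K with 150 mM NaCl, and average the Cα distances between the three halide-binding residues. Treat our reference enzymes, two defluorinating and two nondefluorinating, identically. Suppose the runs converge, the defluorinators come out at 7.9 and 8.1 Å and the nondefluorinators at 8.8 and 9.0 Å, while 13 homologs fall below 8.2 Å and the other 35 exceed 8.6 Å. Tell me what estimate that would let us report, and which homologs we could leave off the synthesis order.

The separation looks persuasive, so we should ask what it separates. Poor sampling is an unlikely explanation, since the runs converge, and identical treatment removes any mismatch between crystal structures and models. Complete sequences at 35–60% identity should also give credible folds. The conserved aspartate doesn't help us choose, because family members that cannot defluorinate use it too.

Does a smaller distance mean defluorination? Tightening an open pocket should improve its contacts with the small fluoride ion, but tightening it further could crowd the substrate or misalign it for attack. Our active references show that 7.9 to 8.1 Å is compatible with activity, whereas “below 8.2 Å” has no lower limit. Widening eases entry at the cost of those contacts, yet a longer side chain, or closure around the substrate, could restore them. An average Cα distance could miss both, so errors are possible in either group.

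Could the references reassure us anyway? With two of each kind, an irrelevant measurement would rank both defluorinators lowest one time in six. The gap among the homologs adds little, since it could mark two structural subfamilies, and none has a known activity. We therefore have a plausible predictor with no measured error rate, and longer simulations wouldn't supply one. Ordering only the 13 would also hide any active enzymes among the 35, just when our purpose is to count them. These genes are only about 700 bases long, and fluoride release is simple to assay.

We can report “13 of 48 have a predicted compact halide pocket, with activity untested”, but I am confident that these results cannot support a number of defluorinators. We should leave none off the order and get that number by assaying all 48 on fluoroacetate alongside the references, recording any that fail to express as undetermined.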